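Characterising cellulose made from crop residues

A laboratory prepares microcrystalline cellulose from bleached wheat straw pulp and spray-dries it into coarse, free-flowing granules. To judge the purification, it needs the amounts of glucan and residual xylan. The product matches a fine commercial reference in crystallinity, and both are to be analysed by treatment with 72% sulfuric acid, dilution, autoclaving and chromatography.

Matching crystallinity does not guarantee matching dissolution. Agglomerated granules may outlast the customary one-hour swell, depressing glucan and making purification look poorer. Ball-mill and dry them, then swell 5 mg in 50 µL of acid for four hours at room temperature. Add 1.45 mL of water and autoclave for one hour at 121 °C. This timing is unproven for straw products, so run a one-hour swell too. Gaining glucose without losing xylose favours four hours. Express polymers against dry mass, reporting any deficit, which can still reach several percent.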